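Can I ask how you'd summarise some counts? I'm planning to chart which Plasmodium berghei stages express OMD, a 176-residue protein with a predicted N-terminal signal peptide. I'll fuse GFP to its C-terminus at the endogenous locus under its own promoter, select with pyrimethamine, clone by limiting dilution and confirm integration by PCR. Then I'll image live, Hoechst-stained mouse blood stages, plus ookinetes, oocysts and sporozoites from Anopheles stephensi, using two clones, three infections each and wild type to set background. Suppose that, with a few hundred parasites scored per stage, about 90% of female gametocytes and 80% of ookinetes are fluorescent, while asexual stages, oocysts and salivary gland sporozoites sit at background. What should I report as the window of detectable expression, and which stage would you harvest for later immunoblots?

The first thing I notice is that GFP, at about 27 kDa, is bigger than OMD, at roughly 20 kDa, so the fusion might not work as the native protein does. Would that alter your counts? You're asking when the protein is present, and its production is still driven by its own promoter at its own locus. Loss of function would matter if it stopped parasites reaching the stages you want to score. But these clones carry only the tagged gene, and you would have hundreds of ookinetes, oocysts and salivary gland sporozoites to examine, so it doesn't change the reading.

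I'd report that OMD-GFP is detectable in female gametocytes (about 90%) and ookinetes (about 80%), and at wild-type background in asexual stages, oocysts and salivary gland sporozoites. The window therefore runs from female gametocyte to ookinete, with the signal gone in the oocysts sampled. Give the percentages for each clone, with the spread across its three infections and the numbers scored.

For immunoblots, I'd harvest gametocytes. The females have the highest positive fraction, and you can take them straight from mouse blood without an overnight ookinete culture. Deplete asexual stages with sulfadiazine, enrich on a Nycodenz gradient under conditions that prevent activation, and run wild-type gametocytes alongside. With anti-GFP, expect the fusion at roughly 45 kDa.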